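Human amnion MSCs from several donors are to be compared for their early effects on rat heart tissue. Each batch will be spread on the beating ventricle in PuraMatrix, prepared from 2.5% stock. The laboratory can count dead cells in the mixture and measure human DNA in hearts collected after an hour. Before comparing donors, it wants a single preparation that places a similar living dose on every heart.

Human DNA reports cells that stayed, whether living or dead, while staining reports survival without regard to attachment. The preparation has to satisfy both measurements.

Survival might seem to demand neutralizing the acidic peptide. However, NaOH compacts it into aggregates and raises cell death, whereas MSCs tolerate an hour in the unadjusted mixture at pH 4–5. Attachment then rules out rescuing the aggregates by sonication. That product spares cells and adheres to slides, but the heart sheds it within an hour, probably because it assembled too early. It follows that no base should be added.

Concentration is bounded from both sides, since dilute gels hold badly and 1.2% or more damages cells. This leaves 0.8–1.0%, which suits amnion MSCs.

For 0.8%, use 80 µL × 0.8 ÷ 2.5, or about 26 µL, of sonicated stock. Make it up to 40 µL at about 10% sucrose, blend gently with a million cells in 40 µL of Hanks' balanced salt solution, and dispense onto the exposed heart.

The effect of base is not established across cell types. Check each donor's viability against saline at 10 and 60 minutes, and confirm retention with the chest closed.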